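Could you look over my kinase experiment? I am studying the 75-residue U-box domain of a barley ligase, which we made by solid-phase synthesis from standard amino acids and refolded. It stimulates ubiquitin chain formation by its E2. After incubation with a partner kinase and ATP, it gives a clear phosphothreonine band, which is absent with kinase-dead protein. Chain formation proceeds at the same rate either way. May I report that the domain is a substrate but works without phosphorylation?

Yes, that reading is sound. It would be doubtful for a domain expressed in E. coli, where host kinases can apparently add enough phosphate to support activity before an experiment begins. Yours was chemically synthesized from unmodified amino acids and never passed through a cell, so the kinase-dead sample is already an unphosphorylated baseline. You need no phosphatase pretreatment.

Replicate the direct comparison with equal amounts of domain, measuring chain formation in the linear range. Report that the isolated domain is phosphorylated in vitro and does not need that modification in this assay.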